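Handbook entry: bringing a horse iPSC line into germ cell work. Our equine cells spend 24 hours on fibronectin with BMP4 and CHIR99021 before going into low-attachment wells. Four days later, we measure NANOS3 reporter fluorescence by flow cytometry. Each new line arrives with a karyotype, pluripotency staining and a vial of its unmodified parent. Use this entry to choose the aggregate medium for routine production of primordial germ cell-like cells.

1. Test aggregate BMP4 at 0, 10, 50 and 200 ng/ml, equally replicated. After BMP4 and WNT stimulation, more BMP4 can suppress induction, so zero may win.

2. Gate on undifferentiated and reporter-free cells. Using BMP4-free aggregates as the negative could hide your best population.

3. Choose by percentage and yield (positive fraction × live cells per aggregate), then confirm germ cell markers, because fluorescence alone cannot establish identity.

4. Repeat for every line, keeping BMP4 in preinduction. The evidence is thin, comes from rhinoceros cells, and does not make BMP signaling dispensable.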